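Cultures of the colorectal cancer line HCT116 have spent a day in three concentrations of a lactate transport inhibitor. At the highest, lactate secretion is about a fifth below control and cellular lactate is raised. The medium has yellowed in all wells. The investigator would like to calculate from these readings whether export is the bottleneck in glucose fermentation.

Steady secretion, J, must satisfy two relations. Transport requires

J = P([H⁺]in[lactate]in − [H⁺]out[lactate]out),

where P is permeability. Production depends on intracellular pH (pHi), in pancreatic lines roughly as

J/Jmax = 1/(1 + 10^(2.25 × (7.1 − pHi))).

Lactate is absent from the second relation. Where that holds, reducing P at fixed pHi simply raises lactate until secretion recovers. However, if drug or yellowing medium shifts pHi from 7.2 to 7.1, J/Jmax drops from 0.63 to 0.50. That alone could explain the missing fifth.

Hence all three variables need measuring. Take J from post-lag slopes over 16 hours in strongly buffered medium, and pHi from a calibrated ratiometric dye. For P, apply 30 mM lactate for five minutes and withdraw it rapidly, maintaining inhibitor. Divide intrinsic buffering capacity × initial dpHi/dt by [H⁺]in × 30 mM × 10^(pHi − loading pH). Export limitation predicts J proportional to P with pHi unchanged.

Recovery is not universal: secretion can remain suppressed in breast cancer and osteosarcoma lines, and lactate restrains glycolysis in mouse T cells. Measure your own pH curve and lactate tolerance without drug.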